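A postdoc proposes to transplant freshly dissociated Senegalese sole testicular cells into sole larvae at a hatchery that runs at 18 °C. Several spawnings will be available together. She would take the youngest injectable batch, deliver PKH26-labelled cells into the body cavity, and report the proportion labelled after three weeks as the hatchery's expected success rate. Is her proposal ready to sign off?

She should add a stage comparison first. With thawed cells at 22 °C, sole injected as metamorphosis starts are labelled over twice as often as day-6 larvae, but the best timing for fresh cells in cooler water is unknown.

Have her split one suspension, on one day, among larvae before metamorphosis, entering it and late in it. Three weeks later, she should score each group against uninjected siblings, section a few, and keep whichever stage does best with label inside the gonad. If she can run only one group, she should choose larvae just entering metamorphosis.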